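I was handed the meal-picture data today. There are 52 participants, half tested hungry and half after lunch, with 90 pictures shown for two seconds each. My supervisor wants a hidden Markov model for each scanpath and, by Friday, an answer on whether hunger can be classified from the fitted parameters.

A short scanpath can yield different fitted models depending on where the random initialization lands. My answer about hunger could therefore change with the seed, and ninety pictures will not necessarily average that away. Would shuffling labels expose it? No, because every shuffle would inherit the same models.

So I'll commit now to seeds 1 through 10 and redo every fit under each, using three states sorted by the same rule.

I have too many parameters for 52 people, so I'll begin with their leading principal component. Within each picture's cross-validation, only training participants will determine the common scaling, component and classifier.

For every seed, I'll rerun that validation with 2,000 permutations of who was hungry. I need those to center near 50%. Anything much higher sends me hunting for leakage.

Friday's summary gets ten rows, each giving mean accuracy, median accuracy, empirical chance and p. If significance comes and goes, I'll write "fragile" and resist promoting a favorite. I'll add fixation counts and durations, since hunger might show there regardless.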